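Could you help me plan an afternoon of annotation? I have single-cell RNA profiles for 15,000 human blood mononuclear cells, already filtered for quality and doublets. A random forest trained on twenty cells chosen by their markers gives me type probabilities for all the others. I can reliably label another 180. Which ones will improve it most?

In doublet-filtered expression data, the most uncertain cells generally make better training examples than random cells, whereas those around the 75th percentile of uncertainty make worse ones. Aiming lower is therefore no safe compromise.

Calculate entropy, H = −Σ p log₂ p, across each unlabeled cell's type probabilities. Label the ten highest and retrain, for eighteen rounds. If a candidate looks like a surviving doublet, skip that cell and take the next highest. The margin over random picking is uncertain, so measure it on annotated blood data if it matters.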